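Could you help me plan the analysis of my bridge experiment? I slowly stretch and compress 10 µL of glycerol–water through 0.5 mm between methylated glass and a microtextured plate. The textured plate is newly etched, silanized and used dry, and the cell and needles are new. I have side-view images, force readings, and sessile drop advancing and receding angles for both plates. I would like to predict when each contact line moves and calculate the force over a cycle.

Dry angles become unreliable when one plate is infused with oil. The oil can cloak the bridge and form a pinning ridge on the opposite solid, roughly doubling its angle range and removing the plateaus. Your texture is used dry, so there is no oil to transfer. Use your measured advancing and receding angles in the usual way.

1. Measure the surface tension γ of your glycerol–water mixture by pendant drop at the working temperature. The ordinary liquid–air value is the one you need.
2. Calibrate the images and locate both plate surfaces. For every frame, extract the gap and the contact radius R and angle θ at each end. Keep stretching and compression separate.
3. Give each plate its own pair of limits. Hold its contact radius fixed while the angle lies between them. When the angle drops to the receding value, let the line retreat at that angle. When it rises to the advancing value, let the line spread.
4. Starting from the observed initial radii, step through the gaps and solve the Young–Laplace equation at constant volume with those rules. Include gravity if the profile sags noticeably. This tells you which line moves first, and at what gap.
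5. Calculate F = −2πγR sin θ + πR²γ(1/R₁ + 1/R₂), where R₁ and R₂ are the signed principal curvature radii at the chosen plate. Negative values mean attraction. Compare the result with the sensor, zeroed consistently for the liquid's weight.
6. Overlay the predicted and measured angles. Expect plateaus wherever a line slides, joined by sloping sections where it is pinned. A plate whose limits are never reached will simply stay pinned throughout.

Finally, compare successive cycles and check the volume from the profiles, since evaporation or water uptake would shift the curves. If they repeat and the forces agree, report the analysis as it stands.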